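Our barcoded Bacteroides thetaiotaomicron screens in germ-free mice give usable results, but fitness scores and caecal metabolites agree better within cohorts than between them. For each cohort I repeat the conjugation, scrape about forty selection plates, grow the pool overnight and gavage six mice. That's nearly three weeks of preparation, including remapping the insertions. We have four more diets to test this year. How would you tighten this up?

Make one large master library, map it once and use it for all four diets. Each new conjugation gives you different insertions and potentially different amounts of surviving E. coli donor, which can flourish in germ-free mice and shift both fitness and metabolites.

Your best existing pool will do if it is diverse and clean. Plate it, and stored faeces from past cohorts, aerobically on LB, where Bacteroides won't grow. Add diaminopimelic acid (DAP) if your donor needs it. If you must rebuild, use a DAP-dependent donor and select without DAP on gentamicin at 200 µg/ml plus your transposon antibiotic. Expand once under selection, confirm purity and freeze at least fifty single-use aliquots in 20% glycerol at −80°C.

For each cohort, grow a whole aliquot to the same mid-log density and gavage about 10⁸ CFU, saving input pellets as the fitness baseline. Preparation then takes a day or two.

Spread each diet over at least two cohorts and three cages, with two or three reference-diet mice in every run, so you can separate diet from batch. Match age, sex, sampling day and cull time, and run the metabolites together in random order with a pooled quality control. If cohorts still differ, check food lots, sterilisation and isolator contamination.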